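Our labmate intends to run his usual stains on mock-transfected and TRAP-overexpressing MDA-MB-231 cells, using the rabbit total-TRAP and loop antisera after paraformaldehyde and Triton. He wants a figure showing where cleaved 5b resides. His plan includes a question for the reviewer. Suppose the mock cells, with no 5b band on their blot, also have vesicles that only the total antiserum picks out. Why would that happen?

He should expect exactly that. In mock cells of this line, total-TRAP staining is more punctate than loop staining and follows procathepsin K more closely, although the blot detects only precursor. Overexpressing cells rich in 5b show the same kind of difference.

The cause remains unresolved. The vesicles might contain precursor whose loop is concealed, either by a closed conformation or by a partner such as procathepsin K. Alternatively, the antisera might differ in sensitivity or in what they recognize. His images would not distinguish these possibilities, so he should not label the vesicles as masked precursor.

He can settle the figure without knowing the cause. A pattern that appears without detectable cleavage cannot by itself locate the cleaved enzyme. He should keep the mock cells in every run, verify them on a reducing blot, and image each antiserum at matched settings in both lines. With the discrepancy present in the mock cells, he should show the two lines together, describe the vesicles as stained by the total-TRAP antiserum, and name no isoform for either.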